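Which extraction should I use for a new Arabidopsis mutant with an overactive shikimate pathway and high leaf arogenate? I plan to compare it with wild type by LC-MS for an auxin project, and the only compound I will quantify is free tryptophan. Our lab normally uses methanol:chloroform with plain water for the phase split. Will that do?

Most people would reach for the ordinary water partition, and here they would be right. That preparation causes trouble when you measure phenylalanine in arogenate-rich leaves, because roughly half the arogenate turns into phenylalanine along the way. That job calls for cold phase separation at pH 10 and alkaline resuspension.

You are quantifying only tryptophan, which is unaffected by the conversion and reads the same with either preparation. Keep your normal extraction, calibrate against a tryptophan standard and compare the genotypes as planned.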